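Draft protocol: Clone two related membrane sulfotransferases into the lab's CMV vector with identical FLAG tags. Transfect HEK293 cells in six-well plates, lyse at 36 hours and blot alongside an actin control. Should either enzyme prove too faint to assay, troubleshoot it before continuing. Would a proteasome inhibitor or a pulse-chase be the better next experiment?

Comments: Each candidate gets only one set of conditions here, so a poor fit will resemble an inherent defect. Bacterial mutants can similarly seem to have lost indole's protection against an antibiotic when they merely need a different dose from the wild type.

Your fixed dose is the vector, and you might chase instability in a sound enzyme. A common backbone can suppress one coding sequence far more than its relative, and another may erase the gap. Before either experiment:

1. Transfer both genes to a vector with a different 5′ untranslated region, retaining tags and Kozak sequences.
2. Transfect all four constructs together, using at least two preparations each.
3. Blot lysate dilutions and compare the actin-normalized enzyme ratio between vectors.
4. Investigate turnover only if the gap remains.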